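**Stabilisation and access**

An electron microscopist who finds antibody fragments only on loose subunits of the HIV envelope protein may conclude that they break the three-part assembly apart. More probably, their site is buried between neighbours in the closed, stabilised form. With versions that open more readily, the fragments can be seen on intact assemblies.

The general difficulty is that measures taken to hold a specimen together can conceal the very feature being sought.

**Worked case**

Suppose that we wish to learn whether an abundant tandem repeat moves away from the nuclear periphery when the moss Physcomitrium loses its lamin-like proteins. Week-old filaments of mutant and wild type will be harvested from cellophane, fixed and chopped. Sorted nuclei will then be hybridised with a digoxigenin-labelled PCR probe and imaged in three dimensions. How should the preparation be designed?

Here, too, a specimen must be both stabilised and entered. The repeat is the binding site, the probe takes the place of the antibody fragment, and fixed chromatin may behave like the closed assembly. The resemblance is one of logic, with no shared mechanism established. If the most disturbed nuclei fail to label, scoring visible spots will make the mutant look too normal.

In the liverwort Marchantia, formaldehyde fixation that suits wild type can eliminate a high-copy repeat's signal in the corresponding mutant, whereas 0.1% permits detection. Whether moss behaves likewise needs a pilot.

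The adjustment here is to the treatment, with no redesign of the target. Fix both genotypes at 0.1%, 0.3% and 1% for thirty minutes under vacuum, at one temperature. Compare nuclear size and shape before and after hybridisation, and count the intact nuclei with signal. Use a single concentration that preserves both genotypes and labels them at high, similar rates.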